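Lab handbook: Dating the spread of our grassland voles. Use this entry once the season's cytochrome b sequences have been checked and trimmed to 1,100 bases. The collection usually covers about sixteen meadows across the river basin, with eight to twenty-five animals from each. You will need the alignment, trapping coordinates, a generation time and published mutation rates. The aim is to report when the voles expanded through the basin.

The usual approach is to fit Arlequin's spatial expansion model and accept τ unless the fit is rejected. However, the model accommodates only a zero peak and one expansion peak. It can ignore a second nonzero peak and still pass, giving severalfold different ages to meadows with a common history.

1. Fit every polymorphic meadow with ten or more sequences, and overlay observed and expected mismatch curves. This reveals any peak that τ leaves out.

2. Pool meadows not divided by major barriers, even differentiated ones, because single meadows lose peaks by chance. Confirm that pooled peaks recur within meadows, because structure also generates them.

3. If one nonzero peak is consistent and fits, take τ and its bootstrap interval to step 6. If two recur, or τ splits into two groups, continue without averaging. An average may match neither event.

4. Simulate one and two expansions to see which explains the pattern. SPLATCHE may need modifying for two: fill one grid, then seed an empty one with about 50 founders. Start with 50 × 50 demes, carrying capacity 50, migration 0.1 and growth 0.2. Adjust for voles, take times from the peaks, and match our sample sizes.

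5. Compare the data with the mean and 95% envelope of 1,000 replicates. View individual replicates too, since means hide variation among meadows. Do not demand significant Tajima's D or Fu's Fs, which double expansions seldom produce.

6. Convert each supported peak using years = mode × g/(2μL), where g is years per generation, μ is the rate per base per generation and L is 1,100. Give ranges across meadows and rates, since a tenfold slower rate makes dates tenfold older.

7. Label paired dates provisional. Validation is slight and rests on visual matches to tuned simulations. Map haplotype clusters and seek nuclear confirmation, because secondary contact or old subdivision would make the peaks reflect lineage divergence.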